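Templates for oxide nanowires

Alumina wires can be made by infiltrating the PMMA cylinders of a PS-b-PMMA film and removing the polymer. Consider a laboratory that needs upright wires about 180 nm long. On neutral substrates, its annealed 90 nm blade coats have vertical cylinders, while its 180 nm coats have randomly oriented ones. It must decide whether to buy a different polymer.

Try two 90 nm coats, annealed together, before replacing the polymer. Total thickness alone does not determine orientation, because each coat apparently forms domains before the boundary heals. Since the thin film orders vertically, the working prediction is that both layers will do so, register and fuse, keeping that orientation through a long anneal. Measure after each pass to confirm that the thicknesses roughly add, as dissolving the first coat should weaken the effect. The evidence is qualitative and the outcome depends on the polymer, so verify wire continuity in an infiltrated cross-section.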